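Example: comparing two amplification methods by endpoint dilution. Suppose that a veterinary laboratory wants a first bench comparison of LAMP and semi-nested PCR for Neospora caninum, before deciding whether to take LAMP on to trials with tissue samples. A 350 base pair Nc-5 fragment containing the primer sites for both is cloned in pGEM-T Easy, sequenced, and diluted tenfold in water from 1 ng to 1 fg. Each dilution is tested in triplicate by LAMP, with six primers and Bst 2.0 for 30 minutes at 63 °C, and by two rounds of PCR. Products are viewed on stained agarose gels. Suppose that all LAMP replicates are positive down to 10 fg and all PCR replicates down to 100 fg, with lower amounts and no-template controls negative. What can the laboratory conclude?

Let's begin with what the gel detects, which is any amplified DNA. LAMP can generate products from its primers alone, or from carryover. If that explained the extra positive dilution, we would expect scattered positives at 1 fg and in the blanks too. We instead have all replicates positive at 10 fg and nothing below, which supports template-dependent amplification.

Next we can ask whether the plasmid misrepresents the parasite. Genomic Nc-5 has multiple, somewhat variable copies, and mismatches or tissue DNA could affect the two assays differently. That could matter in tissue, but both methods here receive the same verified sequence, so the bench comparison is fair for the decision at hand.

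Finally, let's convert mass to copies. The construct is about 3.4 kilobases, so 10 fg is roughly 2,700 copies and 100 fg roughly 27,000. Those are modest limits, particularly for two rounds of PCR, and they suggest room for optimisation or loss of DNA diluted in plain water. Such loss would affect both methods when they share a dilution series, leaving the ranking intact, but we should not treat these as either method's best performance.

We can conclude that, as run, LAMP detects about tenfold less cloned target than this semi-nested PCR, and does so faster. The factor is approximate because the steps are tenfold. That justifies moving on to tissue trials, including parasite genomic DNA spiked into negative tissue extract and related organisms such as Toxoplasma gondii, to establish diagnostic sensitivity and specificity.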